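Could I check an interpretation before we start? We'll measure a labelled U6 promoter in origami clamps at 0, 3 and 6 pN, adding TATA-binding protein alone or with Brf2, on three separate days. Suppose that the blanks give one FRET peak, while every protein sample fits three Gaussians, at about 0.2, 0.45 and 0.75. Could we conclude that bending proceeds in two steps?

All of those samples would have the DNA on a carrier, so adding protein creates two new pairings at once: protein with promoter, and protein with carrier. A blank removes both, and cannot tell you which one a new signal belongs to. Neither can repetition or a good fit.

In these clamps, density at 0.4–0.5 appears when protein is present, yet is missing with linear DNA. Its origin is unknown. Your middle peak would fall just there, so you could be proposing a step that the promoter never takes. Position alone can't dismiss it, though, because real bent complexes can lie close by.

The deciding experiment is the same labelled U6 sequence as a free duplex, with each protein mixture and with none, keeping buffer, concentrations and burst selection unchanged. If the peak appears there, or varies systematically with force or Brf2, look into a real intermediate, dye effects or fast exchange. If it appears only on origami, at much the same size throughout, including 0 pN, hold its area fixed in the fits and report it as carrier-associated background.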